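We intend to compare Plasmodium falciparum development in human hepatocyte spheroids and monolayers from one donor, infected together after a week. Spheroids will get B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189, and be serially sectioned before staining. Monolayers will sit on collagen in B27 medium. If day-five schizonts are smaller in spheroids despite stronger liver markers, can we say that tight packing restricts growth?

Sectioning removes the familiar concern about antibodies failing to reach a spheroid's centre. However, one arm also receives a blend of drugs, presumed harmless because the host thrives on it. Host markers report only a little of what such a blend changes, so its effect on a resident organism can be mistaken for that of the intended variable.

In monolayers, your cocktail probably makes schizonts fewer and smaller, by an unknown route. Should that happen in spheroids too, you would blame packing for the medium's work.

These five compounds serve the parasite poorly even though three help individually, so judge additives one at a time on schizonts, whatever the liver markers say. Run both formats in B27 base, in base plus 0.5 µM IWP2, and in the cocktail, feeding daily. Compare median HSP70-defined areas on days five and seven over at least three experiments. Pursue packing only if the gap persists in matched medium without the cocktail.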